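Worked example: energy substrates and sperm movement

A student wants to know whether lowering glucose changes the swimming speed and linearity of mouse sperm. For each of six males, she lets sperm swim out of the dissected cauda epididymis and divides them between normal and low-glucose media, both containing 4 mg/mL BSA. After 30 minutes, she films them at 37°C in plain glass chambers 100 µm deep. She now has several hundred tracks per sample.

Track averages describe swimming only when cells are free to move. This condition fails for ejaculated mouse sperm, including those recovered from the uterus, because most adhere to glass by the head when fresh, even in albumin. Such samples require a nonadhesive surface tested with a fresh ejaculate.

The student's cells, however, came directly from the epididymis and have never met the accessory gland secretions thought to cause that adhesion. In medium with BSA, only a small minority should attach. Her plain chambers are appropriate, and the standard analysis applies.

She reviews the videos for routine tracking errors and applies the same motility threshold to both conditions. For each motile cell, straight-line velocity is the distance from first to last position divided by elapsed time. Curvilinear velocity is the full path length divided by that time, and linearity is the first velocity divided by the second.

She then averages within each sample and calculates the difference between media for each male. She reports the mean of the six paired differences with its confidence interval, alongside the percentage of motile cells.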